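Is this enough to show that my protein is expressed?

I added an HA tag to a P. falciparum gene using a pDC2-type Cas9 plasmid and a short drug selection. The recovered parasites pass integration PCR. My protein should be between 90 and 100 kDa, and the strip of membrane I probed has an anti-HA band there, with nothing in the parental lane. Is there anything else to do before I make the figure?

Publishing that strip could mean labelling a piece of Cas9 as your protein. These plasmids often encode 3xHA-Cas9, which can remain after brief selection and give bands near 168 and 95 kDa. Your parent never received Cas9, so both would look specific. PCR only establishes the edit.

Look at the plasmid map first. If Cas9 has HA, repeat the blot with stage-matched parent, your line and a control expressing the same Cas9 without any other HA protein. That control must show the 168 kDa band to be informative. Run the gel far enough to separate bands a few kilodaltons apart, and probe the entire membrane.

Accept a band that is missing from both controls and, if your gene is floxed, disappears on excision. Anti-Cas9 and plasmid PCR help detect carryover, although the antibody may miss fragments. For overlapping bands, use an antibody against your protein, another tag or a verified Cas9-free clone.

The smaller band's identity is inferred from limited evidence, and how often Cas9 persists is unknown, so check your own parasites.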